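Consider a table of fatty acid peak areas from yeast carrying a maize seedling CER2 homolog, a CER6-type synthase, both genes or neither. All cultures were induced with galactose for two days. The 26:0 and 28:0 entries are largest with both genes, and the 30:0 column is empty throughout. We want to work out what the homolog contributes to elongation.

Each elongation cycle adds two carbons. A 30:0 entry therefore requires that a 28-carbon chain undergo another cycle, and that enough product accumulate to be detected. Both events happen in a living cell, so the longest observed chain depends on the proteins, expression regime, host and detection limit together.

It follows that an empty column cannot be assigned to the proteins alone. Larger peaks up to 28:0 do not settle it, because yeast already makes those lengths. Each remaining dependence gives us a step.

The regime comes first, since it can hide an entire cycle with maize pairs. Express both genes from GPD on high-copy plasmids, in selective glucose medium at 30°C for 72 hours. This choice is empirical, and the separate effects of promoter, sugar and time are unresolved, so change them together.

For the host, use a wild-type diploid and then a second one. For detection, verify trace sensitivity with standards of 30:0 and above. Finally, retain all three controls. A longer product exclusive to the pair supports extension, whereas its absence describes only the conditions tested.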